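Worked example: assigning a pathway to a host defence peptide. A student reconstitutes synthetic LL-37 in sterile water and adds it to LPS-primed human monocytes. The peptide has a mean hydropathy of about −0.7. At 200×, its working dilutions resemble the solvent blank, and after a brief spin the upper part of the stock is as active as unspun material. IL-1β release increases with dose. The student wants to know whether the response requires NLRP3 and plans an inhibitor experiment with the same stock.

The student's plan is sound. An aqueous stock misleads when a peptide fails to dissolve, a risk signalled by strongly positive hydropathy. Synthetic candidalysin, for example, can remain as microparticles that understate its activity and provoke NLRP3 through being engulfed. Such a peptide should go directly from dry powder into neat DMSO. Evidence for this effect is limited and differs among laboratories, so readers should check their own material by microscopy and centrifugation.

In this example, those observations are already available. The peptide is hydrophilic overall, no microparticles are visible, and its activity does not sediment. Water is therefore suitable, and the experiment proceeds in the ordinary way.

1. Prime the cells uniformly, keeping some unprimed wells for comparison.
2. Dilute the existing stock in assay medium. Give control wells an equal volume of water.
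3. Run a dose series for a fixed period, such as three hours, and measure both IL-1β and LDH. Choose a concentration on the ascending part of the IL-1β curve. Doses suited to another peptide should not be assumed to apply.
4. Pretreat fresh primed cells for one hour with 2 µM MCC950 or its vehicle.
5. Add peptide, water or nigericin. The nigericin wells show whether the cells can activate NLRP3 and whether the inhibitor works.
6. Measure IL-1β and LDH again, including inhibitor-only wells to reveal any toxicity.
7. Confirm the mature 17-kDa cytokine by immunoblotting, since damaged cells can release its precursor.
8. Repeat with cells from independent donors.

If MCC950 suppresses both the peptide and nigericin responses without harming the cells, the result supports NLRP3 dependence and can be reported as such. If it suppresses only nigericin, the peptide probably acts through another route. As with any inhibitor experiment, genetic confirmation would strengthen the conclusion.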